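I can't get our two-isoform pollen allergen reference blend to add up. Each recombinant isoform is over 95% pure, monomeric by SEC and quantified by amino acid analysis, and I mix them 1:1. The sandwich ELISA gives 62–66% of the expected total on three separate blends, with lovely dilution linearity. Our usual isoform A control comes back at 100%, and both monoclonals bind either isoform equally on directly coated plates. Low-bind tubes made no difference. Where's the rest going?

My best bet is that nothing is missing and your sandwich under-reads isoform B against an A standard. If A contributes its full 50 points, B supplies only 12 to 16, so it reads at roughly a quarter to a third of its mass. Neither dilution linearity nor parallel curves will reveal a constant response factor like that.

One antibody may bind B less well in solution. Direct coating can hide this, because adsorption partly unfolds proteins and dense antigen lets a weak antibody hold on with both arms. Alternatively, B may be harder to detect once captured, which testing the antibodies singly would miss. They may hinder each other, or capture may possibly reshape a distant detection epitope. Third, much of your B could be misfolded, since purity, SEC and amino acid analysis don't establish native structure.

Run full curves of A alone, B alone and the blend on one plate, using the actual blending stocks alongside your usual control. I'd expect A near 100%, B near 28% and an additive blend. If the A stock also reads low, check its value assignment against your calibrator. If both read correctly alone, check the blend calculation, then run the mixture on SEC for association.

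If B is low, preincubate each antibody with a titration of soluble A or B, then measure the remaining binding to coated A. Weaker competition by B for just one antibody identifies the one to replace. Equal competition for both points to interference within the pair, which needs a different partner. Weak competition for both suggests misfolding or differences in both epitopes, so compare circular dichroism spectra and try a fresh B preparation. Swapping capture and detector is also cheap to try.

With this pair, read each pure isoform against its own standard. If you need true total allergen, choose a pair that reads both isoforms equally in the complete sandwich, sum two isoform-specific assays with matched standards, or fall back on mass spectrometry with shared peptides. Otherwise, report isoform A equivalents and give the blend separate mass and ELISA values. Don't apply its correction factor to pollen extracts, because their isoform ratios vary.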